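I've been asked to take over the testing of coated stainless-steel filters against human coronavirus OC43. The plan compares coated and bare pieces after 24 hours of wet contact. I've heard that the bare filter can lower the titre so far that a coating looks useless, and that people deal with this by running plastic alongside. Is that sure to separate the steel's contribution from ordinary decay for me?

Yes. Recoverable OC43 falls about 4.5 log on bare filter over that wet day, and under 1 log on inert plastic. With matched timing, the gap between them is the loss due to contact with the filter. That holds whether the steel destroys infectivity, which I favour, or the mesh gradually holds on to virus.

I need triplicate plastic dishes with the same inoculum, film, temperature and humidity as the filters, plus spare bare pieces to wash at time zero. From the mean log₁₀ titres per cm², I'll take time zero minus plastic for decay, plastic minus bare for the substrate, and bare minus coated for the standard score.

I'll also calculate plastic minus coated, noting that it departs from the standard. I mustn't hand that whole reduction to the coating, since a coated piece can look excellent beside plastic while being worse than bare steel.

If the standard score is near zero, I'll write "no improvement over bare filter" and avoid "inactive". I'll show both references and reserve credit for coatings that beat the steel.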